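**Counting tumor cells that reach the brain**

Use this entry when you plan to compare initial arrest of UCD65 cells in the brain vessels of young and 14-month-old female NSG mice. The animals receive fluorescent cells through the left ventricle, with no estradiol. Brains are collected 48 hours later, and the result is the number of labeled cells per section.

Aged NSG mice kept for months develop widespread UCD65 metastases even without estradiol. Collection at 48 hours comes before outgrowth can affect welfare or counts, so the routine procedure applies.

1. Inject equal numbers of well-dispersed cells, because dose and clumping affect arrest.
2. Provide normal post-injection monitoring to catch procedural complications.
3. Collect every brain at 48 hours, since cell retention changes with time.
4. Count matched sections on coded slides to avoid bias, and report the comparison as early seeding.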